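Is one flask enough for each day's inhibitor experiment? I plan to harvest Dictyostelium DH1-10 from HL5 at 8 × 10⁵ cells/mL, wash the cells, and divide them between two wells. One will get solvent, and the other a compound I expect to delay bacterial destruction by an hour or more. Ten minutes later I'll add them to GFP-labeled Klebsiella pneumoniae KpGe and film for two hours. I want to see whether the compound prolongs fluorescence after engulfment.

Yes, splitting one flask suits this question well.

Culture history needs attention when the groups grow separately, or when you hope to see killing speed up. DH1-10 harvested at 2–5 × 10⁶ cells/mL puts out KpGe fluorescence with a half-life of around 15 minutes, compared with the few minutes people expect from sparse cultures. Dense growth is the best guess at why. That is the reason to match harvest densities, and to time the control before looking for an acceleration that a fast baseline could hide.

Your compound arrives after harvest, so both wells share the same stock, density and growth history. You are also looking for a delay of an hour, which a quick control cannot conceal. Whatever sets your baseline, the comparison holds, and you have no need for a density pilot or a denser culture.

Follow about 30 bacteria per well from engulfment, and censor any that remain fluorescent when you stop tracking. Draw Kaplan–Meier curves and treat each day's split flask as one replicate. Go ahead with the design you have.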